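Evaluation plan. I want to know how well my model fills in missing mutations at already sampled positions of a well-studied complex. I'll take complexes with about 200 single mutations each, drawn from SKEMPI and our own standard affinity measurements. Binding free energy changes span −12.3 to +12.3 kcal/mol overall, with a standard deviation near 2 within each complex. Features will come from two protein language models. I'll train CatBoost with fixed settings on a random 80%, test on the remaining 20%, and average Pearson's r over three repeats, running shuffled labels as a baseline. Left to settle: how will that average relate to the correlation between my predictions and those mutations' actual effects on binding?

Let's follow one mutant protein on its way to becoming a label. It is purified, stored, diluted and allowed to meet its partner. Along the way, some may unfold or stick to the tube, and a very weak binder may fall outside the assay's range. We therefore score against its actual binding effect plus measurement error. Extreme values deserve a check for detection limits, but with a standard deviation near 2 kcal/mol, most mutants should sit where standard assays work well.

How much does that error cost us? If it is independent of our predictions, observed r equals true r times the square root of the fraction of label variance that is real. With a rough error of 0.5 kcal/mol, noise contributes 0.25 out of a variance of 4, giving a factor of 0.97. An observed 0.70 would mean about 0.72 against the truth. We would need errors near 1 kcal/mol throughout to lose even 13%, which is pessimistic for ordinary affinity measurements.

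Now our mutant lands in the test set, while other substitutions at its position sit in training. That would flatter a claim about new positions or complexes, but we want to fill gaps at sampled positions, so this is information we will really have. We only need duplicate or reverse entries of the same mutation to stay on one side of the split. We should also calculate r within each complex, since pooling would give credit for learning differences between their means.

So we expect the average to be a good estimate of the correlation with the actual binding effects, probably low by a few percent. That bias is smaller than the sampling uncertainty from about 40 test mutations per complex, roughly 0.05 after three repeats at an r near 0.7. The plan answers the question we set.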